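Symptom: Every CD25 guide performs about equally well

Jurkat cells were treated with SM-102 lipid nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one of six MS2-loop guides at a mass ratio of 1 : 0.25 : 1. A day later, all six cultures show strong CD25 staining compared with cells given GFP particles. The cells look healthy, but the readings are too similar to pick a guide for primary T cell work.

Too much MPH may be activating CD25 regardless of guide, so these readings validate none of them. Restart near 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide), a lightly tested ratio that needs local confirmation. Using separate particles, give 100,000 cells 80 ng dCas9-VP64, 100 ng guide and an MPH series spanning 0.1 to 100 ng, plus none. At each level, subtract the percent positive obtained with a scrambled MS2-loop guide. Compare guides at the lowest MPH level where this difference nears its peak and scrambled cells remain near untreated.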